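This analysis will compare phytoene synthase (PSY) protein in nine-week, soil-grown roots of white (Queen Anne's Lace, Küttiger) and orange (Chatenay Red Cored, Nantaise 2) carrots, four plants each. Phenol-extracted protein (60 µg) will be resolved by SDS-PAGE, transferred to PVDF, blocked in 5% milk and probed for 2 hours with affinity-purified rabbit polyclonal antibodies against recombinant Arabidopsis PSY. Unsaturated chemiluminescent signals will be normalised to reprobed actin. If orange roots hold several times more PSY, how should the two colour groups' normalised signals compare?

Let's follow the root through the procedure and look for anything that treats orange and white tissue differently. We start with phenol, which denatures proteases and dissolves membrane-associated proteins such as PSY, while leaving most sugars in the aqueous phase. It also picks up carotene, so we might worry that pigment distorts the protein assay or the lanes in orange samples only. But the usual precipitation and solvent washes remove most of it, any remainder separates from PSY on the gel, and actin corrects modest loading errors. We would need a severalfold, PSY-specific loss to erase the difference, and nothing here supplies one.

Next, SDS unfolds PSY and frees it from its partners, so its original location in the plastid should hardly affect detection. PVDF binds it equally from either colour. Milk brings biotin and phosphoproteins, but we are using neither streptavidin nor a phospho-specific antibody. Could an antibody against Arabidopsis PSY favour one carrot's protein? Carrot has more than one PSY isoform, and they may be recognised somewhat unequally. However, the enzyme is well conserved and a polyclonal reads several epitopes, so this could shift the exact ratio but is unlikely to hide a severalfold rise.

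Finally, we reprobe for actin. Mature PSY and actin both run at roughly 40 kDa, so leftover antibody or peroxidase activity could add PSY signal to the actin band and compress our ratio. That residue would have to rival the signal from abundant actin, which is unlikely after ordinary stripping, and a quick exposure before reprobing would reveal it. Stripping also removes some protein, but similarly across the lanes.

So we expect the orange roots, Chatenay Red Cored and Nantaise 2, to give clearly higher PSY-to-actin signals than Queen Anne's Lace and Küttiger, by roughly severalfold. If the white bands sit near background, the direction will be firmer than the exact fold change.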